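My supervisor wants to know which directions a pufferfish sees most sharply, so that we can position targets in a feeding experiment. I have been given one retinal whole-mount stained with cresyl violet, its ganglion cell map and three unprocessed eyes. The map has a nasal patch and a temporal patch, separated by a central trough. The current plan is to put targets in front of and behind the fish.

The target positions depend on whether that trough is real, and the map alone cannot tell me. If this fish has thick vitreous, some may have remained over the central meridian and left the cells beneath it too pale to count. A continuous streak would then resemble two patches. The true peak might be two or three times the mapped one, and might even lie inside the trough. Sensible counts at the edges would not exclude this, and extra sampling would miss the same cells.

I will therefore begin at the microscope, moving between the trough, the patches and the periphery. Crisp, dark cells with space between them would support a real dip. A faded centre would mean I have no measurement there.

In that case I will open another eye, remove the vitreous without scraping the retina, and go over the meridian a second time. After mounting it ganglion side up, drying it overnight in formalin vapour and staining it, I will check evenness before counting.

I do not know that this species has the problem. If both patches recur in clean, uniformly stained retinas, I will use them to place the targets.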